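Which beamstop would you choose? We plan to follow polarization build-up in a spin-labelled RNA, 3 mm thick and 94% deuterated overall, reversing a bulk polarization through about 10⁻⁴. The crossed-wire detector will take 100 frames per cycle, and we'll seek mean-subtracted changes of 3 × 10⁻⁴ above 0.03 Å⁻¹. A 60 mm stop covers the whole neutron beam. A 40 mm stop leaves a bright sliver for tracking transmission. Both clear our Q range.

Best answer: The second option concentrates a strong reference on a few elements of a periodically operated sensor. Small cyclic errors that differ between elements tend to cancel when many contribute equally. When a few dominate, their errors come through whole, and repetition does nothing to shrink them.

The sliver would give a handful of pixels that dominance. Your true transmission change is only about 0.1 times the polarization change, or 10⁻⁵, so even a slight detector oscillation would swamp it. Normalizing would then distort the RNA's amplitude and build-up time, in a direction that depends on your instrument.

Crossed-wire detectors can indeed oscillate in lockstep with their frames, with the readout as the probable culprit. One does so by about 7 × 10⁻⁴ per pixel, with phase varying by row. Besides faking a transmission change, a spot's modulation spreads down its wires into low-Q data, and remains after mean subtraction.

Take the 60 mm stop, inspect the image for leftover leakage, and don't normalize frames by any spot you find. Then measure matched solvent behind that stop, with the same geometry, microwave cycle, trigger and 100 frames, and comparable statistics. Using a common scale, subtract its mean-subtracted frames from the RNA's. Omit that subtraction only if the solvent's modulation proves negligible beside your signal.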